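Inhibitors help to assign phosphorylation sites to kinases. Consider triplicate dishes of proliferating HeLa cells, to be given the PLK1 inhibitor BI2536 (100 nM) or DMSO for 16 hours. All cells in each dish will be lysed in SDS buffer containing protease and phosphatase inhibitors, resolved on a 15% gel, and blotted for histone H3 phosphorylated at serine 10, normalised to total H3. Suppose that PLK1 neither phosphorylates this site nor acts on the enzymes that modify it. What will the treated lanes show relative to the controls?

The detail that matters is the 16-hour exposure. PLK1 is needed to build a bipolar spindle, so cells in 100 nM BI2536 enter mitosis, after some delay, and arrest in prometaphase. HeLa cells cycle in roughly a day, so over half will probably accumulate there, compared with about 5% in mitosis in the controls.

Could that shift alone alter the blot? Serine 10 is heavily phosphorylated by Aurora B on mitotic chromosomes and only sparsely phosphorylated in interphase. Harvesting the whole dish retains the rounded, detached mitotic cells, and normalising to total H3 corrects for loading but not for cell-cycle stage.

The treated lanes will therefore show a much stronger phospho-H3 band, very roughly tenfold, with similar total H3, even though PLK1 has no direct role at this site. To test for regulation by PLK1, compare equally mitotic populations, for example by collecting nocodazole-arrested cells and giving them BI2536 or DMSO for 30–60 minutes. Under our supposition, those lanes should look alike.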